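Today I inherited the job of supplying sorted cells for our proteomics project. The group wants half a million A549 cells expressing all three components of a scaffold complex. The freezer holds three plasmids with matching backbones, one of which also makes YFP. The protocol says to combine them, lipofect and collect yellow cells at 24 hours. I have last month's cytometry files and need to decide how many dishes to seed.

My first question is what yellow actually proves. It shows that one plasmid is being expressed. The other two probably entered as well, since lipofected cells take up thousands of copies, but entry is no guarantee of expression. I should expect only around half of the expressing cells to show all three. A Poisson calculation from copy number would be too hopeful, and multiplying separate efficiencies would be too gloomy.

So the main job is cloning. I will add a different reporter to each unlabeled plasmid, choosing bright ones because co-lipofection can roughly halve each signal. If the sorter cannot separate three, I will put two components on one plasmid.

Next come six control wells. Three get one plasmid apiece, for unmixing. The other three each lack one plasmid and tell me where positivity begins in that channel. My collection gate will require live singlets to clear all three boundaries, and I will log both the any-positive and triple-positive percentages.

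I will try the current total DNA split three ways alongside a full dose of each, judging triple-positive yield, geometric mean brightness and cell death. I doubt the larger dose will buy anything except toxicity. Half a million divided by the triple-positive fraction, padded for recovery losses, then tells me how much to grow.

Last month's files allow only a provisional figure: yellow fraction × c / [c + q(1−c)]. The term c is the complete share of expressing cells, and q is the yellow share of incomplete ones, between 1/3 and 2/3 if the plasmids act alike. That suggests roughly two thirds to four fifths of yellow cells qualify. The assumed c is thinly supported, so my own measurement will replace it.

After sorting, I will rerun an aliquot for purity and compare complex recovery from complete, partial and negative cells. Plasmid qPCR would only tell me that DNA is present.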